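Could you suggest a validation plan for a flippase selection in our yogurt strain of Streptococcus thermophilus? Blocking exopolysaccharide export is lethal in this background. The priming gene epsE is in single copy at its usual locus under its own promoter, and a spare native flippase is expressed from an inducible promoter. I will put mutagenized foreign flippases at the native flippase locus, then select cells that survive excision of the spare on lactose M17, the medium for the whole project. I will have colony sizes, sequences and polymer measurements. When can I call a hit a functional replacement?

You can do so once it passes retransformation and a polymer test.

Confirmed hits need a further round when selection relies on an inducible initiating enzyme and the variants are then meant to work with native entry. In serotype 2 pneumococcus, most Cps23BJ variants chosen that way fail to make the move. Your inducible promoter, however, controls only the spare flippase. EpsE already has its native expression and gene dosage, and you will select on the medium you intend to use. Your survivors will therefore have faced the conditions that matter.

Follow the usual routine.

1. Streak survivors to single colonies on lactose M17, and confirm by PCR that the spare flippase is gone.
2. Assay exopolysaccharide beside the parent strain and a medium blank. Discard isolates that make none, since a mutation that shuts off the pathway can spare a cell from needing a flippase at all.
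3. Sequence the foreign flippase in the remaining isolates and group identical alleles.
4. Amplify each distinct allele and put it into a fresh stock of the selection strain, keeping the spare induced during construction. This separates the allele from suppressors elsewhere in the original survivor.
5. Excise the spare again, alongside controls carrying the native and unmutated foreign flippases. Check several independent transformants for each allele.
6. Confirm growth and polymer production in the rebuilt strains, and note colony size and yield.

Keep alleles with modest yields, and describe their rescue as partial. A flippase can sustain growth without restoring the full amount of polymer.

Any allele that reproducibly gives growth and polymer in step 6 is a functional replacement in your strain on lactose M17. Report it that way and move on to characterizing it.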